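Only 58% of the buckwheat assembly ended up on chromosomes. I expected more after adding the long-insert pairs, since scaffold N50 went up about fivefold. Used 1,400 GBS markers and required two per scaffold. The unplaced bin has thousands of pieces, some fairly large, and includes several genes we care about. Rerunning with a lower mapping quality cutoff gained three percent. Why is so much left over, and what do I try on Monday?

Most likely you have too few markers for the size of your scaffolds. Assuming common buckwheat at roughly 1.2 Gb, 1,400 markers is one per 850 kb, so even large scaffolds often won't carry two. GBS markers also cluster, and a better N50 can leave thousands of small pieces untouched. The small gain from relaxing mapping quality suggests that filter isn't the main limit, so restore it.

On Monday, total the unplaced length in scaffolds with zero, one, or several markers. If much has one, accept single, uniquely aligned markers and flag those scaffolds as unoriented. Scaffolds with markers from different linkage groups may be misjoins from the long-insert pairs, so break them where spanning coverage drops. If most have none, call the GBS genotypes again against the new assembly, allow around 40% missing data, and assign the extra SNPs to existing map bins. Then rerun anchoring in ALLMAPS.

Also check read depth. Unplaced pieces at half depth that align to anchored sequence are probably alternate haplotypes, common in outcrossing buckwheat, and removing them with purge_dups improves the real picture.

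If your inserts were several times longer than the original scaffolds, they may have skipped neighbors. Suspect this if gaps push the total span well above the genome size, and rescaffold with intermediate links first, from shorter pairs or another cultivar's draft.

For your genes, genotype a PCR marker or two per scaffold in the mapping population, or use Tartary buckwheat synteny for provisional positions. If you need around 90% anchored, Hi-C is the next purchase.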